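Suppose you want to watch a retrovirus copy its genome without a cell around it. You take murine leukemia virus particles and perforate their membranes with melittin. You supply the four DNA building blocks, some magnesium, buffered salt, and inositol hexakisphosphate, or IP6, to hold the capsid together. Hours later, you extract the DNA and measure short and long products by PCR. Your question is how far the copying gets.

With that recipe, it seldom gets far. Expect low yields and hardly any product as long as one and a half kilobases. Cytoplasm contains something you have left out, namely ribonucleoside triphosphates at millimolar concentrations.

So put in neutralized ATP or CTP at 6.7 millimolar. Notice that this is roughly a hundred times the concentration of each dNTP. Keep IP6 near 40 micromolar, allow ten hours at 37 degrees, and then quantify the early, middle and late products.

You might guess that ATP simply braces the capsid. But GTP and UTP brace it too, and they cannot take ATP's place. Tenfold more IP6 also gives you sturdier cores, with only a little more synthesis. An intact core is not necessarily a working core, so tune your reaction by measuring DNA.

We do not yet know why ribonucleotides are needed, or whether the rule extends to other buffers and other retroviruses. In your own system, leave them out of one tube and see whether the long products fade.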